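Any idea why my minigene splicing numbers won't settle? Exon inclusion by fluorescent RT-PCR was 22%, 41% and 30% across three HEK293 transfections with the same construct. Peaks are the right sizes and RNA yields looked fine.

My best bet is variation between transfections, since plasmid load and cell density both shift minigene splicing. Use one plasmid prep, similar passages at about 70% confluence, and a fixed 24 hour harvest. Try 50 to 100 ng per well in a 24-well plate, topped up to 500 ng with empty vector, to avoid swamping splicing factors.

Next likeliest is the measurement: overcycling tends to favour the shorter, skipped product, and saturated peaks distort ratios. Compare 20, 24 and 28 cycles, and use on-scale peak areas where the ratio holds steady.

To tell these apart, rerun all three RNAs together with duplicate RTs. If 22, 41 and 30 come back, it's the cultures, so run triplicate wells with a reference construct each time. If they converge or duplicates disagree, fix the RT-PCR first.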